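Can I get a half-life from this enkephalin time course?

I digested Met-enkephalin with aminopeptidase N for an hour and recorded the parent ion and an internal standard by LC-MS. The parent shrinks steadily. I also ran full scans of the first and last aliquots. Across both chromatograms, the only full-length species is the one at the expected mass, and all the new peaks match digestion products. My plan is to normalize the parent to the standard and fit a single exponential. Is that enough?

Yes, your plan is sound, and your full scans are the reason.

With a methionine peptide, I would first ask whether some of the missing parent had simply picked up oxygen. That produces an uncut molecule 16 Da heavier, usually eluting earlier, which a parent-only trace would count as digested. When it is present, you record its ions and add its area to the parent's. You have to look in the actual digest, since a blank without enzyme may oxidize differently.

You have already looked there, at both ends of the incubation, and found only one full-length form. There is nothing to add, and the new product peaks show that the peptide really is being cut.

Go ahead and divide the parent area by the internal standard area for each aliquot. Express each ratio as a fraction of the starting ratio, fit exp(−kt), and calculate the half-life as 0.693/k. Check that the curve follows your points, and quote the temperature and enzyme concentration alongside the answer.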